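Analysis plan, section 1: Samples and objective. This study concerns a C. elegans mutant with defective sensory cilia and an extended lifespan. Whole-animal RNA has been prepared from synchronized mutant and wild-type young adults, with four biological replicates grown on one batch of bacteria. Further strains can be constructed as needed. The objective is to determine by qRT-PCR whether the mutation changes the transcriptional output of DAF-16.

The conventional test would be induction of sod-3 and mtl-1. We will not require it, because both stay flat in daf-10 young adults even though that mutant's longevity largely needs daf-16. Its DAF-16-like signature lies mainly in repressed targets.

Our primary outcome will therefore be the mean log2 fold change (−ΔΔCt, using three reference genes) of dod-24, dod-17, C32H11.4, ZK6.11, T19D12.4 and T24B8.5. We will average the induced targets sodh-1, sod-3 and mtl-1 separately, with daf-2 as a positive control. A coherent fall in the repressed class will count as consistent with activation even without induction.

Because these genes have other regulators, we will measure the mutation's effect in daf-16 null and daf-12 null backgrounds, comparing each double mutant with its single null. A change will be called DAF-16-dependent only if it shrinks without daf-16, with a significant interaction in a two-way ANOVA on ΔCt. Lifespan assays will test function separately.

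The panel rests mainly on one allele at one age, so a flat result will lead to genome-wide profiling.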